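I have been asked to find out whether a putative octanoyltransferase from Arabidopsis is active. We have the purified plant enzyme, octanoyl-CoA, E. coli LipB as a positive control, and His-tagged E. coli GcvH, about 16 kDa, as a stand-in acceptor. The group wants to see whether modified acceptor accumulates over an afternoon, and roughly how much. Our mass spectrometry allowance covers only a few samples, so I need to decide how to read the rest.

The step that matters most is to run the samples on ordinary 12% SDS-PAGE and look for product below apo-GcvH. Going by mass, I would dismiss that gel, since 126 Da is under 1% of the protein. But small acidic proteins bind SDS poorly, and mass predicts their mobility badly. Octanoylated E. coli GcvH runs visibly faster, for reasons that remain unproven, and a 12% native gel separates the pair less well. My enzyme is new, but the acceptor and acyl chain are the ones this applies to.

1. I will set up the positive control with 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl at 30 °C. Parallel tubes get the plant enzyme or no enzyme.
2. I will sample often for thirty minutes and again at two hours, quenching directly in SDS loading buffer to 1× and storing at −20 °C.
3. I will mix apo protein with the LipB endpoint and adjust the load and run length until two bands separate cleanly.
4. I will run the series beside apo and no-enzyme lanes, which identify the upper band more reliably than the ladder does.
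5. I will calculate lower / (upper + lower) within each lane, leaving out the enzyme. The shift is established only qualitatively, so known mixtures must calibrate that fraction.
6. I will quench a few separate aliquots in 0.1% trifluoroacetic acid for C18 HPLC with an acetonitrile gradient, integrating at 220 nm, where apo is the earlier peak. Intact mass will confirm the product.

If the plant enzyme needs octanoyl-ACP instead, I will add a donor-only lane, because E. coli ACP runs near 18 kDa and could pass for GcvH. If we move to a plant acceptor, I will first try its modified and unmodified standards on both gel types.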